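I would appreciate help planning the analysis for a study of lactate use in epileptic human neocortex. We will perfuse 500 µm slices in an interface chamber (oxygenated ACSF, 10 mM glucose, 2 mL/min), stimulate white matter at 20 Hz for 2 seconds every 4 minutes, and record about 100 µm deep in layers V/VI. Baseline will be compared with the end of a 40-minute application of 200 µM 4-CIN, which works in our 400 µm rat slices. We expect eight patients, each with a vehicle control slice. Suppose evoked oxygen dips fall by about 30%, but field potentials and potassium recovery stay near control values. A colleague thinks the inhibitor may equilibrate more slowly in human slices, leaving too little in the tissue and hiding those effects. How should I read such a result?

The protocol was established in 400 µm rat slices and relies on a small molecule diffusing to the recording site within 40 minutes. Human epileptic cortex is cut thicker here and may be gliotic, so the question is whether it still allows that. Diffusion time scales with thickness squared, making it about 1.6 times longer. With a rough effective diffusion coefficient of 2 to 3 × 10⁻⁶ cm²/s, the equilibration time constant is roughly six to eight minutes, even with delivery only from underneath. Uptake and binding would lengthen this, but a severalfold slowing would be needed to leave the tissue badly underdosed.

More directly, the 30% smaller oxygen dip shows that the drug is acting in the recorded region. With field potentials preserved, weaker activation is an unlikely explanation for that fall. A plateau over the last few trains, which are already being collected, would confirm equilibration.

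A separate limit is that 4-CIN also inhibits mitochondrial pyruvate transport, so the oxygen change cannot be assigned specifically to lactate uptake. That affects the fuel attribution, but not the comparison between readouts.

The result is best read as a real dissociation: 4-CIN reduces evoked oxygen consumption while field responses and potassium clearance are largely maintained during brief, widely spaced trains in 10 mM glucose. Remaining oxidation and glycolysis plausibly cover that demand. Poor penetration is an unlikely explanation. Report each patient's change relative to vehicle, with confidence intervals showing how large a functional effect is excluded, and avoid extending the conclusion to sustained seizures.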